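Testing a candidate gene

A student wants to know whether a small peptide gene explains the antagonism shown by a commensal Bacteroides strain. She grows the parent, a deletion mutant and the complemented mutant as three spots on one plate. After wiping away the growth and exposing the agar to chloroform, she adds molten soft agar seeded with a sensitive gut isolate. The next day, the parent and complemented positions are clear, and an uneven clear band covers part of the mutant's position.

A quick reading would credit the mutant with residual activity, and perhaps a second inhibitor, when it may have neither. Peptides that penetrate agar poorly can remain on top, where flowing soft agar appears to carry them into streaks and separate islands, sometimes far away. The band could therefore be real inhibition originating from either neighbor.

Record the mutant as unresolved and repeat the experiment with each strain on its own plate. Wider spacing is no substitute, because no safe distance is known. Outline the growth before removing it, note where and in which direction the agar is poured, avoid swirling, and include an unspotted plate. Examine each entire lawn, counting recurrent inhibition even when it is not round. The gene is implicated if deletion reduces inhibition and complementation restores it. Make that judgment qualitatively, since the area of a streak does not measure potency.

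Evidence for this movement is limited. To check it, reverse the pour on duplicate plates and see whether the streaks follow. Comparable gaps on the unspotted plate point instead to a defective overlay.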